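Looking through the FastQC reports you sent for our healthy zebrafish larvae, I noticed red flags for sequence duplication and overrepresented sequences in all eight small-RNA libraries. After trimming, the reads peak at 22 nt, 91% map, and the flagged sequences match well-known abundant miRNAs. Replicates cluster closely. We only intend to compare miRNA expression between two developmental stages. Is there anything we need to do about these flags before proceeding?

No, you can go ahead. Both flags are expected in good small-RNA libraries. FastQC assumes a diverse collection of random fragments, whereas yours contain many identical copies of a few hundred miRNAs. The 22 nt peak, 91% mapping and close replicates all support that reading.

Keep the duplicates and overrepresented sequences, since they are the counts you want to compare. Deduplication is only appropriate if the libraries have UMIs.

For the stage comparison, I would do the following.

1. Count mature miRNAs against the zebrafish entries in MirGeneDB or miRBase, for example with the miRDeep2 quantifier. Count identical mature sequences once rather than discarding multimappers, because many zebrafish miRNAs have several loci, with miR-430 the extreme case.

2. Remove very low counts. With four libraries per stage, requiring at least 10 reads in at least four libraries is reasonable.

3. Give the raw counts to DESeq2 or edgeR, including clutch or preparation batch in the design if these span both stages. Use an adjusted p-value below 0.05 and report fold changes alongside it.

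When interpreting the results, remember that they describe relative abundance. A few dominant miRNAs can change greatly during development and shift every other miRNA's reads per million, so use the DESeq2 or edgeR normalised values for your plots too.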